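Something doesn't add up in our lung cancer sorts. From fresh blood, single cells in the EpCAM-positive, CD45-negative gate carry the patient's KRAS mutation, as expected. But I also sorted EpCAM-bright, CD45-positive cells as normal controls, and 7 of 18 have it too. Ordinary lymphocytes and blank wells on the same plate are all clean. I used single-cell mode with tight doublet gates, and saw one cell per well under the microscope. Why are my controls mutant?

Most likely your control gate contains real tumor cells, because some CTCs carry CD45. They can acquire it from leukocyte vesicles, so a single tumor cell can be double positive. Normal leukocytes shouldn't be EpCAM-bright, and clean lymphocytes and blanks argue against general contamination. I'd also check these, in order:

- EpCAM signal may be spilling into the CD45 channel. Check whether CD45 rises with EpCAM in a control lacking CD45 antibody, then recompensate with an equally bright single stain or use well-separated fluorophores.
- Tumor cells may be binding antibody nonspecifically. Add Fc block and a viability dye.
- A tightly attached leukocyte can pass both doublet gates and a brightfield check. Add Hoechst and count nuclei.
- Tumor-leukocyte hybrids are possible, but I'd only claim them after excluding the rest.

If you saved index data, start there. Mutant cells just over the CD45 boundary could reflect spillover, background or modest uptake, while leukocyte-level CD45 needs a careful look for a passenger. Then sort some onto a slide and image EpCAM, CD45 and nuclei at high magnification. Low-pass copy-number sequencing of any remaining amplified DNA should show whether they share the CTCs' profile. A flat profile would raise the less likely possibility of clonal hematopoiesis.

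Use EpCAM-negative, CD45-bright lymphocytes as your normal controls from now on. Your current gate is probably missing CTCs, so flag leukocytes with CD3, CD14, CD16, CD19, CD20 and CD56 in one channel (omit CD56 for neuroendocrine tumors), and use CD45 only to subdivide the EpCAM-positive cells. Some CTCs carry CD3, CD14 or CD16 too, so collect lineage-positive, EpCAM-positive cells separately and verify them before counting or discarding them. Run healthy blood for background and report each subset separately, since the CD45-positive share varies widely.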